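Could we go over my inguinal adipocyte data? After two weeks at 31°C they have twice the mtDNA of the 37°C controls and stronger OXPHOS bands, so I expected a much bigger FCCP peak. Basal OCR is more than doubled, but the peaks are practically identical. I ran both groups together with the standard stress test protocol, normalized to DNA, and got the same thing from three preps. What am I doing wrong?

I suspect the standard 37°C assay temperature. Warming seems to push cool-adapted adipocytes near their ceiling while controls speed up, which can hide extra capacity. Run both groups together at 31°C and again at 37°C, equilibrating about 90 minutes without CO2 at each temperature. A higher peak only at 31°C indicates masking. Until then, report the basal increase and leave capacity and reserve open.

Also check the raw oxygen traces. If oxygen plunges and flattens after FCCP, use fewer cells, shorter measurements and longer mixing. Titrate FCCP in each condition (about 0.5 to 4 µM, higher with BSA), since lipid soaks it up. Include wells without oligomycin, which can depress the peak. Supply 10 mM glucose, 2 mM glutamine and 1 to 2 mM pyruvate.

If the peaks still match at 31°C, compare permeabilized cells given ADP with pyruvate/malate or succinate/rotenone. A higher rate in the adapted cells points to limited fuel delivery in intact cells. Equal rates suggest they really do use more of an unchanged capacity.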